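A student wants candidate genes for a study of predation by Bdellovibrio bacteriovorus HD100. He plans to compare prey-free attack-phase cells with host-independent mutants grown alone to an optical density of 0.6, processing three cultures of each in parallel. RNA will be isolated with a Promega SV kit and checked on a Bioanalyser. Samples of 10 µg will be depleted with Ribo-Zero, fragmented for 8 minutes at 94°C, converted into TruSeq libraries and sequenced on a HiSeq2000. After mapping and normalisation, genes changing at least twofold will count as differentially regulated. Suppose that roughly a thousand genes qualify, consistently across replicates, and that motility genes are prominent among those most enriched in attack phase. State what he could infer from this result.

RNA sequencing estimates relative transcript abundance by counting cDNA fragments that map to each gene, after most ribosomal RNA has been removed. Here it compares free-swimming, non-replicating hunters with host-independent mutants, which serve as a prey-free model of the growth phase.

Could the technique itself generate the list? Extraction, depletion, fragmentation and amplification do favour some transcripts over others. However, each gene is compared with itself in samples processed in parallel, so biases due to length or sequence largely cancel in the ratio. To create a thousand reproducible differences, they would have to act very differently on the two groups, and nothing here suggests that. The twofold cutoff decides which borderline genes are included, but moving it would not displace the most strongly enriched ones. Finding motility genes among these also fits a cell that must swim to find prey.

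He can therefore infer that attack-phase cells and growing host-independent cells have substantially different transcriptional programmes, involving roughly a quarter to a third of the organism's approximately 3,600 genes, and that attack-phase cells devote more of their transcription to motility. The genes enriched in attack phase are sound candidates for finding, attaching to and entering prey, while those enriched in the mutants are candidates for growth and replication. He should rank the attack-phase genes by the size and consistency of their change, then test the best for a role in predation by deletion and complementation.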